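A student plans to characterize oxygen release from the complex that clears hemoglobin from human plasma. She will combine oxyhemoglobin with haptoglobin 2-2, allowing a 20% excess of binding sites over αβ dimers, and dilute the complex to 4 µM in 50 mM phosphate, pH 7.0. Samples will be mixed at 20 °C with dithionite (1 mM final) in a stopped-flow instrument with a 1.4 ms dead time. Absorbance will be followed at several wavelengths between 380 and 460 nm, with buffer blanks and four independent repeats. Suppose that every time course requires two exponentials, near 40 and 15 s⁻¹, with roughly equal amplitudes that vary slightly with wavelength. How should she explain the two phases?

The two phases most likely reflect different oxygen dissociation rates of the α and β chains. The faster is probably β, although these data alone cannot assign them.

Each bound dimer has one heme of each kind, which explains the roughly equal amplitudes, and their slightly different spectra explain the wavelength dependence. Could emptying one heme change its partner's rate during the measurement? That would require appreciable cooperativity, which depends on the tetramer switching from R to T. Haptoglobin holds hemoglobin as essentially noncooperative αβ dimers, and its tight binding and 20% excess of sites leave virtually no free tetramer. Each chain therefore releases oxygen independently, at about 40 or 15 s⁻¹.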